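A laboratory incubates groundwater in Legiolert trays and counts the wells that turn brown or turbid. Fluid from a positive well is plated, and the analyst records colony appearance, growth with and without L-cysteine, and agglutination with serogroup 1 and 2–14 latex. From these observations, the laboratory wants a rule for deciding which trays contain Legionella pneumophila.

The usual rule rejects isolates that grow without cysteine or fail latex, but it assumes that every L. pneumophila strain behaves typically.

Consider what produces each observation. The plate measures a nutritional requirement, and some environmental strains grow slowly and sparsely without cysteine. That growth persists on fresh agar, so excluding nutrient carryover cannot settle identity. Latex detects particular surface antigens, and those same strains can fail to react. Two rejections can therefore come from one atypical L. pneumophila and cannot be treated as independent evidence.

It follows that typical colonies with this pattern should be recorded as presumptive L. pneumophila, then identified by a different property. Use mip qPCR on well fluid, or duplicate MALDI-MS on a colony, requiring at least one score above 2.00. Either can confirm the species, while "no identification" is inconclusive. Because wells can hold different organisms, call a false positive only after other positive wells and dilution trays also fail.

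The evidence comes from one region's groundwater, so track how often your own such isolates confirm.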